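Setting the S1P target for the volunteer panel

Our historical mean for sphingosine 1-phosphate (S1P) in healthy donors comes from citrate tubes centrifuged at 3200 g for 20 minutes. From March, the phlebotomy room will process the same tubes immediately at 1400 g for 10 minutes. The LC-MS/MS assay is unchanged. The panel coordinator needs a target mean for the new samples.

1. Count platelets after both procedures, because clearance differs between labs without a known explanation.
2. If both counts confirm removal, anticipate a slightly lower target. Raising it automatically overlooks that moderate spinning can remove the large platelet contribution, while long, hard spinning can add S1P, possibly from compacted erythrocytes.
3. If many platelets persist, re-spin the separated plasma at 15,000 g for 10 minutes and recount, since they could reverse the difference.
4. Check with split donations, because experience elsewhere is mixed. Set the target to the historical mean times exp(mean(ln(new/old))).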